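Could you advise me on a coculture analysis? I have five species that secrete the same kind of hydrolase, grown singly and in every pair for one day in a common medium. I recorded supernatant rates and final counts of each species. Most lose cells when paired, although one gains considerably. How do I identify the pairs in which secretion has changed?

Your readings reflect enzyme accumulated throughout growth, and production may slow as breakdown products build up. Very different populations can therefore finish with similar activity. Per-cell scaling would then make your declining species look stimulated and your expanding one look suppressed.

Start by mixing monoculture supernatants to verify that rates add, allowing for dilution. Proceed only if they do.

Put most of your effort into growing all five separately across the densities you observed, with substrate and timing unchanged. If one needs help, titrate in partners' spent medium, ultrafiltered and verified inactive, and check that the donor's identity does not shift its curve.

Fit activity against density n as un/(K + n), estimating the plateau u and half-saturation density K. Try a line through the origin too, since your species may not saturate.

For each pair, total the fitted values at paired densities (P) and solo densities (S). Keep the raw monoculture sum as a check on S and a rival prediction. Report P − S for growth, and flag pairs whose observed activity differs from P beyond assay, counting and fitting uncertainty as apparent secretion changes.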